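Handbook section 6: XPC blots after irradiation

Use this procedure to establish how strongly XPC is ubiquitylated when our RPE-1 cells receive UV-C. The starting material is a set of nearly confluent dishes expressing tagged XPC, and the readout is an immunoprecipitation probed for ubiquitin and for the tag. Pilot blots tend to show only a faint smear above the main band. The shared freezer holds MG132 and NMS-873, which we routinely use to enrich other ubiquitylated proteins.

1. **Leave both drugs out initially.** An hour of either proteasome or p97 inhibition can suppress the UV response, probably because existing conjugates hold the ubiquitin it needs. This loss can outweigh any trapping.
2. **Collect at 5, 15 and 30 minutes after 30 J/m².** The response is rapid, and you need to locate its peak.
3. **Denature the lysate and include a nuclease digestion.** These preserve conjugates and release DNA-bound protein.
4. **Pair each condition with a mock-irradiated dish.** Calculate ubiquitin signal over recovered XPC, setting mock-irradiated vehicle to 1. This corrects for recovery and reveals baseline drug effects.
5. **Validate any inhibitor in these cells.** Findings vary between laboratories. Compare dosing before UV with dosing at or after it, and accept the untested later schedule only if it outperforms vehicle.
6. **Examine DDB2 modification and, ideally, free ubiquitin.** A drop in both supports depletion, which otherwise remains an inference.
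7. **Score chromatin retention separately.** A protein can build up at lesions even as its ubiquitylation falls.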